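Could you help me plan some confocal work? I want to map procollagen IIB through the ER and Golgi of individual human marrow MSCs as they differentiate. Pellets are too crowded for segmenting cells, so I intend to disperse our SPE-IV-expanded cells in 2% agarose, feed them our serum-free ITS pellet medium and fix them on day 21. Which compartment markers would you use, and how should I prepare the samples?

What catches my eye is the pellet medium going onto agarose. Marrow MSCs grown in SPE-IV die in that combination, although chondrocytes apparently tolerate it, so secure your cells before choosing antibodies.

Put 5% SPE-IV into the chondrogenic medium on casting day and retain it throughout induction. The cells then show good survival at day 10 and still go on to make intracellular procollagen IIB, which is what you need to image.

On day 21, fix and section those supplemented gels, then co-stain procollagen IIB with calnexin for ER and GM130 for Golgi.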